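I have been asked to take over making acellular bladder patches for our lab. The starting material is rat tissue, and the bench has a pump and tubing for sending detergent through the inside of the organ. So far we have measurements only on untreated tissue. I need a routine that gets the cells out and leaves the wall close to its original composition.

Where will the liquid leave? My instinct is to use the urethra and let swelling push detergent into the wall. But a filled bladder ends up thinner, loses much of its collagen and glycosaminoglycan, and holds two or three times the DNA of a freely drained one. Patches don't require a closed organ, so I'll remove the apex.

I'll keep both ureters at harvest, freeze at −80°C for at least 24 hours, and thaw at room temperature. After making the cut, I'll put a 26-gauge needle in each ureter and pump at 3 ml/min. The order is six hours of 1% Triton X-100, one of deionized water, two of 1% SDS, and a full day of deionized water. Any bulging means I must clear or enlarge the hole.

Support for these settings is limited, so I'll check my first batch against untreated tissue for DNA, matrix content, thickness and DAPI staining. If I find nuclei in a thin wall, I'll inspect the outlet before adding detergent time.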